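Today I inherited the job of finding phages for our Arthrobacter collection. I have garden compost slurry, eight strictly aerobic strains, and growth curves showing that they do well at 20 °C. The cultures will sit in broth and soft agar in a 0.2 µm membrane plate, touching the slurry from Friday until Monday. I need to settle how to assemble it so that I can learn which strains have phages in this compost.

Most people would give aerobes a loose lid, trusting the slurry to keep the wells full. It won't do so reliably, and I could lose titre in broth and all recovery in agar. I'll press unvented adhesive PCR film around every well, then enclose the plate and slurry in a Parafilm-wrapped tray. Phages get in without an evaporative pull, and aerobes can still amplify them. My strains are untested this way, so I'll first check growth, volume retention and amplification over a reservoir spiked with a known phage.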